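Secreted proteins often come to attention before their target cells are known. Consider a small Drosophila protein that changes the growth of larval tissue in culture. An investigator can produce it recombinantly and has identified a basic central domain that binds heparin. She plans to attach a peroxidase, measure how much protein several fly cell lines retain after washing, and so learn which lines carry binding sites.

Keeping a tag away from the recognized binding domain does not ensure a working probe. Tau illustrates why. Its heparin-binding repeats lie far from its disordered N-terminus, yet APEX2 fused to that terminus can eliminate cell binding, apparently by concealing a second binding region. Tau is therefore tagged at the C-terminus. That preference cannot be generalized, and the fly protein may require the reverse.

The investigator should examine both termini for known functions, then purify both fusions and the unattached enzyme. All three are titrated at equal molarity on a readily grown line, in cold serum-free medium. After cold washes, retained protein is immunoblotted with the inputs, and each dose is evaluated as follows:

Net binding = fusion signal − free enzyme signal.

A usable orientation gives increasing net binding. When only one fails, tag interference is the leading explanation. When both fail, untagged ligand must be tested before the cells are called negative. The survey of cell lines begins only after a probe passes.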